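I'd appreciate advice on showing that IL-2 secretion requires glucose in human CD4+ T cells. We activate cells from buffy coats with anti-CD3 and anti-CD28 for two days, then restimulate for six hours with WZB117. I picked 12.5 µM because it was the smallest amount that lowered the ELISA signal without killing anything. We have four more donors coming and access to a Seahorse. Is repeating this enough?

More donors would leave the same ambiguity. WZB117 can suppress respiration in these cells from 1 µM upward, but full glycolytic blockade comes only near 100 µM. Your dose may hit respiration while leaving glycolysis partly running. Not every lab sees this, and its effect on cytokines is unsettled, so test it directly.

Start the Seahorse with glutamine and no glucose, reading oxygen consumption (OCR) alongside acidification (ECAR). After baseline, inject vehicle or 1, 5, 12.5, 25, 50 or 100 µM into parallel wells. Watch the next 25 minutes closely, since falling OCR cannot yet be blamed on glucose import. Follow with glucose (1 g/L) and then 2-deoxyglucose (4.5 g/L).

For each concentration, plot 1 − (drug ECAR rise/vehicle ECAR rise) beside the pre-glucose/baseline OCR ratio, expressed relative to vehicle. You need strong inhibition with vehicle-like respiration and viability across donors, including after six hours in restimulation medium.

Expect that window to be missing. Rest the claim on IL-2 falling without glucose and recovering on add-back, and ask whether an OCR-matched respiratory inhibitor mimics WZB117.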